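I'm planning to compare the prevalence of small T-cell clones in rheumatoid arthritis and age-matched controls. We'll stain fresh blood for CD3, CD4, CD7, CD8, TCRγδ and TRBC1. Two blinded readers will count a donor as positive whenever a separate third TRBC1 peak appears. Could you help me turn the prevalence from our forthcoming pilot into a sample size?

Before calculating, consider what makes someone a case. You are treating an extra intensity level in a two-category test as a biological identity. Staining alone can generate such a level, and recruiting more people only measures a misclassification more precisely.

Your third peak will usually be TRBC1-dim. Single staining commonly produces these artefactually, in benign samples too, by an unexplained mechanism. Your pilot would count false clones, and you would power the study for the wrong quantity.

Those donors must remain indeterminate until restriction is shown. Add TRBC2 to the pilot tube, define suspect αβ populations without using either isoform, and collect at least 200 events each. Count a population as restricted when over 85% carries one isoform, after verifying that cutoff on local controls. Base your sample size on that confirmed prevalence.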